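Only a few bases of a ribosomal gene separate some freshwater bacterial genera. Misalign those bases, and a sequence can land in the wrong genus. You can resample the data or change the tree-building program and get the same answer, because every analysis starts from that alignment. Agreement tells you little about a step that you never varied.

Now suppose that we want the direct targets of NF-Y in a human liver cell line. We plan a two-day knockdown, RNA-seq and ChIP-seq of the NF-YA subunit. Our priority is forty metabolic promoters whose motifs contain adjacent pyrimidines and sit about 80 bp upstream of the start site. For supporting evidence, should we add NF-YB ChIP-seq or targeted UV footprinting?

Ask what stays fixed when we swap subunits. We still crosslink, and we still retrieve the complex with an antibody. That procedure is our alignment, and the subunits are merely different tree programs. Anything lost in the procedure can be lost twice, and we would call a bound gene indirect.

We have grounds for suspicion. With NF-Y's yeast counterpart, Hap2/3/5, ChIP-exo fails at roughly a third of occupied sites, often near start sites, where the initiation apparatus possibly gets in the way. That rate may not carry over to humans.

An alignment can be redone on a computer, but uncaptured DNA calls for new data. Look through other good ChIP datasets, which may fill many gaps, and keep the remaining responsive, motif-bearing genes as candidates. Then choose footprinting. Irradiate cells and naked DNA, capture the promoters along with known bound and unbound controls, and compare replicated dimer maps. Real footprints should weaken on knockdown, and any without peaks will show what ChIP has missed.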